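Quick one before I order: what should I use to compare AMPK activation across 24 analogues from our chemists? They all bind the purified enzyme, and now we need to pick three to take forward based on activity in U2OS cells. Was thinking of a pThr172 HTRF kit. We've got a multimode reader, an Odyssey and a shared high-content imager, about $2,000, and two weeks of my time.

I'd measure phospho-ACC (Ser79) by In-Cell Western on your Odyssey. Direct binders can activate AMPK allosterically with little change in Thr172, so that kit could misrank your best compounds. ACC phosphorylation captures both routes, and the reagents should fit your budget.

- Spend the first few days validating the antibody by blot, using vehicle and 1 µM MK-8722 or 10 µM 991. Look for a clean signal around 260 to 280 kDa, then confirm the window in plates.
- Seed about 15,000 cells per well in black, clear-bottom 96-well plates. Next day, treat for an hour with eight threefold dilutions from 30 µM, in duplicate with matched DMSO. Put vehicle and reference activator on every plate.
- Fix in 4% formaldehyde, permeabilise with 0.1% Triton, block, and stain overnight, starting at 1:200. Normalise to a cell stain.
- Run the set twice, about six plates each time, and rank on both EC50 and maximum response.

Add compounds into the existing medium and fix without washing, since handling can activate AMPK. If the window is poor, try pACC staining on the imager, or price up pACC HTRF if your reader supports it.

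Before choosing three, blot your top five for pACC and pRaptor Ser792, which can separate compounds once pACC saturates. Include pThr172, since at high doses some direct activators also impair mitochondria and raise pACC through energy stress. A strong rise could just be protection from phosphatases, so check oxygen consumption before dropping a compound.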